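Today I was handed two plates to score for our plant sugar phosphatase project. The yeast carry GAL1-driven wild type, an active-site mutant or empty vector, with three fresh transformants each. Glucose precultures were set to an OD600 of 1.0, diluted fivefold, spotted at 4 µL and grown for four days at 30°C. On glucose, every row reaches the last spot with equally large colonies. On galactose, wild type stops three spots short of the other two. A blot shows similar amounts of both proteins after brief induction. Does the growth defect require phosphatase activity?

My inclination is to score galactose and show glucose as the control. Before doing so, I should think about when that reading goes wrong.

It fails when an enzyme is so potent that the trace made under repression already slows growth. Full induction may then let a barely active mutant stop growth too, hiding the difference. I would recognize that case by a weak wild-type row on glucose, or by both constructs collapsing on galactose.

Here wild type matches the vector on glucose in both endpoint and colony size, so whatever leaks from the promoter has no visible effect. The induced mutant also keeps up with the vector, so galactose clearly separates the constructs. The ordinary reading applies, and I will go ahead with it.

1. I will record the last spot with growth for each transformant on galactose, taking the vector on that plate as my reference.
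2. I will check that the three transformants of each construct agree. Together with the matched starting densities, that guards against a pipetting slip or an odd clone.
3. I will convert the gap to a fold difference. Three fivefold steps give 5^3, or 125, which I will report as roughly a hundredfold because spots are a coarse measure. That number describes growth and is not a ratio of enzyme activities.
4. I will put the blot beside the plates, since it shows that the mutant's healthy growth is not due to missing protein.
5. I will present galactose as the test, with glucose alongside to show that the strains grow alike when repressed.

My report will say that the results support a requirement for phosphatase activity at this expression level. Nothing here calls for a weaker promoter, a titration or another mutant, so I can assemble the figure this afternoon.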